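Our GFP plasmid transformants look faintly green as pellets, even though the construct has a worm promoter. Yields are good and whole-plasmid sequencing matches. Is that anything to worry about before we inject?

No, go ahead and inject. Faintly green pellets are common with worm GFP plasmids, because E. coli can start transcription from AT-rich worm sequences or read through from the backbone. On a high-copy plasmid, even slight leakiness can give visible colour.

Good yields and a matching whole-plasmid sequence cover the real concerns, which are toxicity and rearrangement. The colour doesn't predict expression in the worm, and any bacterial GFP is removed during purification, so use your usual prep and injection mix.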